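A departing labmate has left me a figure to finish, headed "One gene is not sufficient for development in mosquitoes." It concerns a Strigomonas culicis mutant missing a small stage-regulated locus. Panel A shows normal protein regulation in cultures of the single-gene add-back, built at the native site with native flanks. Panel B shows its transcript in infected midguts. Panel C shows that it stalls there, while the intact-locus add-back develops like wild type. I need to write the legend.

The only protein measurement comes from culture, while the phenotype comes from mosquitoes. Panel B cannot bridge that gap, because these organisms regulate expression mostly downstream of transcription. Even a native-site construct can yield RNA without detectable protein in an insect. Nobody knows how often, so I need to look.

I will infect mosquitoes with wild type, the deletion and both add-backs together. I will collect midguts during normal expression, including before the stall if the protein appears by then. Cultured add-back cells will go through immunofluorescence alongside them at identical settings, and deletion cells from guts will give my background. After sorting cells into stages by morphology alone, I will compare location, brightness and proportion stained against the intact-locus line.

Matching expression would let the heading stand. Unstained cells at a normally positive stage would point to the construct. If that stage is missing altogether, I cannot tell whether lack of protein caused the stall or resulted from it. For now, my legend will say, "This construct did not rescue, and the gene's sufficiency is unresolved."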